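When you subtract a drug-treated trace from its control, what have you measured? Take a sheet of airway cells and block bicarbonate uptake with S0859. Before the current declines, it briefly climbs, probably because the drug also activates chloride channels. Fit one decay to the whole trace and your time constant describes neither process.

Or take mouse heart cells and inhibit their late sodium current with ranolazine. The action potential ought to shorten, but it gets longer, probably through effects on currents still unidentified. You could get the sodium current's role backwards. In each case, the difference contains everything the drug did.

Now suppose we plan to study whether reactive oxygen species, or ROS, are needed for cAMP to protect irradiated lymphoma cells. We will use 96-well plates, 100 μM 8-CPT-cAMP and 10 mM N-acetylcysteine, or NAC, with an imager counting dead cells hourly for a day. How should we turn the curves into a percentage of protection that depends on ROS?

You'll want to use the gap between the curves with and without NAC. But NAC is our blocker, the death curve is our trace, and that gap collects side effects just as faithfully. In B-cell precursor leukemia, NAC and this analog are lethal together without radiation, possibly through the cAMP sensor EPAC and sustained calcium elevation. We don't know that lymphoma cells respond that way. If they do, your percentage will be inflated, perhaps beyond one hundred.

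With the airway cells you could start fitting after the bump. Dead cells don't recover, and subtracting them won't restore the interpretation. So settle this before the analysis. Pretreat for an hour with 100 μM ascorbate in place of NAC, and verify that it suppresses ROS. Image unirradiated wells containing vehicle, analog, scavenger and both, because scavenger alone cannot reveal the interaction. Only if the pair proves nontoxic should you divide each irradiated viability by its unirradiated match and compare protection with and without ascorbate.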